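Weighing up a gland's hormone stores before and after an event is supposed to tell you how much was secreted. But in crabs, one molting hormone sits in little patches of a fragile organ. Leave those patches behind while dissecting and you record a dramatic release, even though your uniformly distributed reference peptide looks fine.

Now take worms ground up without detergent for a western blot. You spin out the debris, and membranes go with it. If a mutant has more of your protein in that pellet, the liquid shows a loss when the animal has lost nothing.

Both experimenters have reported on the whole after throwing away a part with unusual contents. Keep them in mind as I describe a plan.

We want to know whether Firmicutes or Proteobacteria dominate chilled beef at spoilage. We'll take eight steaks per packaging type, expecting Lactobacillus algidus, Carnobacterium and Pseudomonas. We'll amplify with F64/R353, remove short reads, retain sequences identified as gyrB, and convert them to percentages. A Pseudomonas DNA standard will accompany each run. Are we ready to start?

Where is our pellet? It's everything that wasn't identified as gyrB. These primers also pick up a sister gene, parE, and it supplies about 80% of the reads from L. algidus and 70–95% from Carnobacterium. We would be deleting most of the evidence for both. Pseudomonas yields only gyrB, so our standard, like that reference peptide, would come through beautifully. We could declare Proteobacteria dominant on a steak where they are outnumbered.

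So change the analysis before starting. Put both genes in the reference database and assign against them together. For each species, add the two counts, and divide by the sample's combined total. You may expect that to count Firmicutes twice, but in practice the parE-rich species still come out slightly low, so don't halve them. And replace that standard with a mock community that includes them.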